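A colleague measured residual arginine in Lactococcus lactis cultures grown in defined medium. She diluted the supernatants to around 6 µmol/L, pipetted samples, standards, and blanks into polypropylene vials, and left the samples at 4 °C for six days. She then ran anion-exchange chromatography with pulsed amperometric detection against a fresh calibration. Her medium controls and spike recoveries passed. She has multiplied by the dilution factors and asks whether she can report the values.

She can report them. Refrigerated micromolar samples read high on this system when they have sat in unwashed glass, which contributes a growing peak at the early position where arginine elutes. Fresh standards cannot cancel that growth.

Her solutions were all in polypropylene, however, so that source is absent. This plastic may give a slight, stable negative signal, which her routine blanks would show, but it gives no reason to subtract a storage allowance or repeat the run. Reading the areas from the current calibration and multiplying by the dilution was correct.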